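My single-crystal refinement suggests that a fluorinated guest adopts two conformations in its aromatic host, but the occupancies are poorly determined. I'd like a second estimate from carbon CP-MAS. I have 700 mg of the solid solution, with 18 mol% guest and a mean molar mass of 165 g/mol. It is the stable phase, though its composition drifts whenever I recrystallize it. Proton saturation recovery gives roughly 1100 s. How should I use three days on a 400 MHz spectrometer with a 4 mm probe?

Spend the first morning preparing a faster-relaxing sample. As it stands, your whole booking buys about 180 scans, probably too few to separate weak guest lines.

Record a powder pattern, then weigh out 250 mg and add 3.3 mg anhydrous CuCl2, giving 1.6 mol%. Ball-mill at 30 Hz for 30 minutes, keeping everything dry. You might expect a dry salt to leave crystal interiors unaffected, but proton spin diffusion probably carries its relaxation effect inward. T1 can fall about a thousandfold with the polymorph preserved, which means roughly thirty times better signal-to-noise.

Treat these unoptimized conditions as a starting point with little validation behind it. Rerun diffraction, watching for other phases, amorphous material and peak movements that signal altered guest content. Any change calls for gentler milling of fresh powder.

Next, sample the recovery logarithmically between 0.01 and 30 s, with a few far longer waits. If a slow component remains, increase milling or copper and recheck structure and linewidths. Accumulate overnight at 1.3 × T1, deconvolute, and compare with your crystallographic occupancies, since milling might change populations without changing the pattern.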